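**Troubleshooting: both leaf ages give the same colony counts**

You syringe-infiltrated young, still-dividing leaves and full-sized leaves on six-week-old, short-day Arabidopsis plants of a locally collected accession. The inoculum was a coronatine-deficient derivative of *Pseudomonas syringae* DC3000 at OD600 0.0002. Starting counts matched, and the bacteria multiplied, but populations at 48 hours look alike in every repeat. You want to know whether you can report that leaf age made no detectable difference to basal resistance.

**Likely explanation:** The two ages restrict these bacteria about equally under your conditions.

A tie deserves suspicion when it comes from wild-type DC3000 alone. That strain can overcome the extra resistance of mature leaves, probably because its coronatine dampens salicylic acid defenses inside the tissue. The remedy in that case is to infiltrate a coronatine-deficient mutant beside it. Your inoculum already lacks coronatine, so this explanation is ruled out and you can read the counts normally.

**Action:** Convert each count to log₁₀ CFU/cm². Subtract the mature mean from the young mean and calculate a 95% confidence interval, accounting for experiment and for samples taken from the same plants. If the interval is narrow and includes zero, report no detectable difference, naming the strain and accession. If it also includes differences you would care about, add replicates.

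Do not discard the experiment because you expected young leaves to be more susceptible. Findings on leaf age vary between laboratories, so judge yours by plotting each repeat separately and checking that they agree.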